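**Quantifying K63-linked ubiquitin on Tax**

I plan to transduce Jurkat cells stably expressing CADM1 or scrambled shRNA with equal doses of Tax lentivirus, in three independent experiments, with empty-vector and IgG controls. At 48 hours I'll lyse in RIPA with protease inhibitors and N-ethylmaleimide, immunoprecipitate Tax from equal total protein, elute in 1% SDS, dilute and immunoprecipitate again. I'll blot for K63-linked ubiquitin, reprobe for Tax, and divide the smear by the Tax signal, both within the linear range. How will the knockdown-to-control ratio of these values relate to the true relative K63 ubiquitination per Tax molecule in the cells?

Let's follow the material and see whether anything runs out. Roughly, ten million Jurkat cells give us 1 mg of protein and, at 10,000 to 100,000 Tax molecules per cell, 0.2 to 2 pmol of Tax. A few micrograms of antibody supply tens of picomoles of binding sites, so capture is unlikely to saturate. Even if two rounds recover only a fifth of the Tax, that loss divides out, because we measure smear and Tax in the same lane.

Next we race chain removal against inhibition. N-ethylmaleimide at a typical 10 mM comfortably exceeds lysate thiols, roughly 1 mM or less, and stops cysteine deubiquitinases within seconds to minutes. It spares zinc enzymes such as K63-selective BRCC36, which could work during the first immunoprecipitation. However, they are cold, diluted perhaps a hundredfold and in detergent. Losing 20% of the chains in both arms would leave our ratio unchanged, and even 20% against 30% would shift it by only about 13%. Faking a twofold effect needs a large difference in trimming, which we have no particular reason to expect from CADM1 knockdown.

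Could the smear belong to partners such as NEMO? They might survive RIPA washing, but 1% SDS, especially with heating, dissociates them. Diluting about tenfold lets the second antibody work, while the partners are poorly placed to refold and rebind. Carryover would have to rival Tax's own signal, which is unlikely after this step.

So we should expect the measured ratio to approximate the true relative K63 ubiquitination per Tax molecule, with a true halving reading near 0.5. Using the main Tax band as denominator is reasonable while modified Tax is a small fraction of the total. The value describes average K63 signal per recovered Tax, without distinguishing fewer modified molecules from shorter chains.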